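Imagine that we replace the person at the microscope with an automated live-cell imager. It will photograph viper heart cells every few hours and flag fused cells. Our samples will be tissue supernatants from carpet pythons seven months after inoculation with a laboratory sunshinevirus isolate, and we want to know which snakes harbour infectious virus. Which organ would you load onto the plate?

Most of you will say brain, and that is indeed where lesions turn up most consistently. But at seven months, brain does not yield virus in this culture system. We have changed the camera while keeping the same cells and the same supernatant, so we would collect excellent pictures of negative cultures from infected snakes.

The choice that matters is the specimen. Load liver and kidney, combined or in separate wells, because those often yield virus. Then confirm any flagged syncytia by qPCR.

You should also plan ahead of the necropsy. Once a week, swab the mouth and cloaca into 3 mL of sterile phosphate-buffered saline. Use qPCR to find the heavily loaded samples, pass them through a 0.45 µm filter to hold down contamination, and plate those. They yield virus, sometimes from an animal whose organs later give nothing. That also tells you why an empty well cannot prove that a snake is uninfected.

So send the brain to the pathologist, and give your imager the selected swabs, the liver and the kidney.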